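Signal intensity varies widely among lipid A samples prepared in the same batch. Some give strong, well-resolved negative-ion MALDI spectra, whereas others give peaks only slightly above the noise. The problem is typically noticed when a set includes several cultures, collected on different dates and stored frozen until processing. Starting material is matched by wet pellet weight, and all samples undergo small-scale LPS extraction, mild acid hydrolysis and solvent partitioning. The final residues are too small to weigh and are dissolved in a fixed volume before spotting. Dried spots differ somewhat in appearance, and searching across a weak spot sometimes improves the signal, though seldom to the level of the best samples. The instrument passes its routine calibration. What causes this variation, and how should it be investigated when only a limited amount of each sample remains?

The likeliest cause is ion suppression and poor crystallization from carried-over salts or extraction reagents, given the uneven spots. Variable yield comes next, since wet weight poorly reflects cell mass. Test in this order:

1. Dilute 1 microliter of a weak sample threefold and tenfold, then respot. Improvement indicates suppression or overloading.
2. Mix a strong sample equally with weak extract and, separately, with solvent. Lower signal with the extract confirms suppression. Wash affected extracts in chloroform/methanol/water (2:2:1.8), keeping both phases.
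3. If neither test shows suppression, suspect low recovery. Redissolve an aliquot in a quarter of its volume, with sonication. If it stays weak, rehydrolyze any retained interface and aqueous phase. A strain that is consistently weak may resist cleavage, so check that material for intact LPS on a silver-stained gel, and increase acid and time stepwise if it persists.

For future sets, harvest at one growth phase, match by optical density, and wash pellets before freezing.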